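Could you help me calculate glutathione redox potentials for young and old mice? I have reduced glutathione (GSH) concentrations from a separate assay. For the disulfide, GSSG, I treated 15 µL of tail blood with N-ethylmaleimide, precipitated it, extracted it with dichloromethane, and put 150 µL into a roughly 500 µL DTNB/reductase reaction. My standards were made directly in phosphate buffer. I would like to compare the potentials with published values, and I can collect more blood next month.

Fix the GSSG values first, because they are probably about twofold low. Dichloromethane extraction roughly halves reductase cycling at that loading, and your standards escaped the treatment. This would double GSH/GSSG and make the potentials about 9 mV too negative.

1. For the existing data, compare fully processed standards with buffer standards under the original conditions. Use that comparison for a provisional recalibration. It cannot rescue readings indistinguishable from the blank.
2. For the new blood, extract the acid supernatant three times with five volumes of 1-octanol. Shake for two minutes, spin, and discard the upper phase each time. Octanol is nearly insoluble in water and leaves about 95% of the activity without a drying step. Chloroform and ethyl acetate would suppress it even more than dichloromethane does.
3. Neutralize, assay alongside identically treated standards, subtract the blank, and correct for dilution. Verify precision and spike recovery in mouse blood.
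4. Calculate E = E°′ + (RT/2F) ln([GSSG]/[GSH]²), using molar concentrations and the same pH, temperature and compartment assumptions as your published comparisons.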